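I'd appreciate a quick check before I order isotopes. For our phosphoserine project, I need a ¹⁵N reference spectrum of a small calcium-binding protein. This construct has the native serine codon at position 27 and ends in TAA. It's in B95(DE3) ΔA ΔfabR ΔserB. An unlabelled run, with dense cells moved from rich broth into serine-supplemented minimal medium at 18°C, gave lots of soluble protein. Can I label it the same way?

Yes, you can. Dense cultures cause trouble in this strain when phosphoserine has to go in at an amber codon. Without release factor 1, that codon gets misread, and a healthy yield can hide mostly unphosphorylated product. Such constructs need low-density, warm expression in complete labelled medium. Yours has an ordinary serine codon and a TAA stop, which release factor 2 recognises, so there is no amber site to misread.

1. Grow the biomass in rich broth under selection, as before.
2. Spin it down gently, rinse away the broth and resuspend in minimal medium made with ¹⁵N ammonium chloride.
3. Keep supplying serine, because the cells lack SerB. Use a ¹⁵N-labelled source, or your serine and glycine peaks in particular will be weak.
4. Allow your usual recovery period, induce at 18°C and harvest at the time that worked already.
5. Purify, then confirm identity and enrichment by intact mass.

Your unlabelled yield is a fair basis for deciding how much isotope to order.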